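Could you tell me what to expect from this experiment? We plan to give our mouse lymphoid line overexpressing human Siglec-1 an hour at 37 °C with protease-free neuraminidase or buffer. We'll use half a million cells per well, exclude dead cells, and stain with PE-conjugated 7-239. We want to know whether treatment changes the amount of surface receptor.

Most people would worry about contaminating proteases clipping the receptor, but your preparation is free of them. What catches my eye is that you are judging quantity through one epitope while changing what surrounds it. Anything lying over a recognition site makes its owner seem scarce until the obstruction goes. Lipid-anchored proteins offer an example: when aggregated, some fail to enter a detergent layer and seem anchorless, probably because the lipid is buried until they are unfolded.

Your receptor binds sialic acids on its own cell, and these hinder 7-239 despite its half-maximal binding at about 3 nM. The buffer group will be undercounted, so the enzyme will seem to have added receptor.

Expect brighter 7-239 staining, then, without taking it to mean more Siglec-1. This behaviour depends on the clone: 7D2 also blocks ligand binding, yet shifts only slightly and is the better guide to quantity. Give it separate wells, titrate both antibodies on both groups, and compare their fold changes after subtracting background. Base your answer on 7D2, and if that too climbs substantially, check by surface biotinylation and immunoblotting.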